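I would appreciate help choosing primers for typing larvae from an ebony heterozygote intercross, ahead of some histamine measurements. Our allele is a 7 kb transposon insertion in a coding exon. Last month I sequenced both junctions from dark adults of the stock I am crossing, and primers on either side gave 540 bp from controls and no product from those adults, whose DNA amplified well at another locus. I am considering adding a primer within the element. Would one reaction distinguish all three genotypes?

Yes, use the standard three-primer reaction. Insertion assays go wrong when a stock does not match its annotation. That can happen with e^1, where the listed exon 2 site may amplify at wild-type size, although labs' results are mixed. The usual remedy there is the e^11 deletion. You have sequenced both junctions in your own flies and shown that homozygotes lack the normal product, so you have no reason to change alleles.

Keep your flanking pair and add an outward-facing primer near one end of the element. Use your junction sequence to place it so that it yields about 300 bp with the neighbouring flanking primer. Match the melting temperatures, and keep the extension short enough that the whole insertion will not amplify.

Read 540 bp alone as wild type, 300 bp alone as homozygous mutant, and both bands as heterozygous. Run all three known genotypes and a water blank alongside the larvae, checking that heterozygotes show both bands with your extraction. Offspring should fall near 1:2:1. You can then go ahead with the histamine measurements.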